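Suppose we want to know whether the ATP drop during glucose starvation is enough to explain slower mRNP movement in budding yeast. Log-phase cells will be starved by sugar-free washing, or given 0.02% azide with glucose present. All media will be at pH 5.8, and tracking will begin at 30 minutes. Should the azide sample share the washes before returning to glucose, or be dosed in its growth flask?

Unequal medium acidity is the familiar concern with azide, but here the media are matched. The less obvious issue is that the two options offer the same final exposure after different preparations. A cell's condition is built up beforehand and persists into the test, so such options need not be interchangeable. Human stem cells, for example, can yield different proportions of blood vessel precursors under one induction recipe depending on their previous medium, for no known reason.

The wash is the prior condition in this case, and its direction has to be learned from yeast. Although it looks like an added stress, it weakens the slowing. Direct azide reduces mRNP diffusion by around 60%, close to starvation's effect, whereas azide after washing reduces it by around 30%. Dosing the flask would therefore invite the mistaken conclusion that ATP loss explains nearly everything.

Choose the wash, and regard delivery as an experimental variable. Direct addition acidifies the cytosol more, which probably accounts for its stronger effect, while washed cells resemble starved ones in both ATP and pH. Wash about five times, with spins of one to two minutes, then resuspend in 2% glucose with 0.02% azide. Include untreated and washed-then-refed controls, and verify the match by measuring ATP and cytosolic pH.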